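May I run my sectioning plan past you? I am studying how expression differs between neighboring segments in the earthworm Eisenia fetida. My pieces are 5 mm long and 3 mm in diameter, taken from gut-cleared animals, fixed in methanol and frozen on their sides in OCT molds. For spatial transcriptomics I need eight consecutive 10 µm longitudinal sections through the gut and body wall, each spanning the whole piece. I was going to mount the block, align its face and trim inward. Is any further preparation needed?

Your plan is suitable, and you can cut the blocks as they are.

Extra preparation pays off when a specimen is so slender that a slight slope lifts one end by much of its own width. Threadlike worms have this problem, and they are best re-embedded on OCT previously sectioned flat on the chuck, which puts the animal itself in the blade's plane.

Your pieces are 3 mm across. For diameter d, length L, tilt θ and section thickness t, the full-length yield is approximately (d − L tan θ)/t. That gives you 300 sections when level and still more than 270 at 3°. Only some of those pass through the gut, but you need just eight. Digging the tissue out and freezing it in again would bring almost no benefit.

Here is how I would run the session:

1. Let the block equilibrate in the cryostat, then freeze it onto the chuck with the side that touched the mold bottom facing the blade.
2. Bring that face parallel to the blade and tighten the head.
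3. Trim through the outer body wall. The earliest profiles may be partial, which is normal on a rounded surface and costs you nothing you need.
4. As you near the center, switch to 10 µm and inspect a section on an ordinary slide. Confirm that it shows both ends, with gut and body wall along its length.
5. Save a few neighboring sections in a cold tube and check their RNA integrity before committing a capture slide.
6. Collect your eight sections in order. Check how many fit in each capture area, and do not let their OCT overlap, because that can impair adhesion.
7. Keep the slides frozen until processing, and seal the exposed block with OCT for storage.

You should have plenty of tissue left if a run needs repeating.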